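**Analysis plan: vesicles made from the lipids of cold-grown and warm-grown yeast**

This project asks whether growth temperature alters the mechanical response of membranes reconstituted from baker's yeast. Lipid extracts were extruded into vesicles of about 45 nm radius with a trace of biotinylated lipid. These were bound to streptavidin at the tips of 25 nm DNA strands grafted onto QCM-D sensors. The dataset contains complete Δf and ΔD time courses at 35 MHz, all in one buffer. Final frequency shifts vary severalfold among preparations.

**Primary outcome.** Each run will be summarized by the coefficient a in ΔD = a|Δf|^0.85, with ΔD in units of 10⁻⁶ and Δf in Hz.

**Rationale.** For vesicles raised on tethers, frequency shift is proportional to coverage while dissipation grows more slowly. The quotient ΔD/|Δf| therefore depends on the amount bound and has no accessible zero-coverage value. Using it, or its linear intercept, could turn unequal binding into an apparent temperature effect.

**Estimation.** Signals will be referenced to the moment before vesicle binding. Data between the noise threshold and the plateau will be binned evenly in log |Δf|. The mean of ln ΔD − 0.85 ln |Δf| across bins gives ln a.

**Checks.** Freely fitted log–log slopes should lie near 0.85, ΔD/|Δf|^0.85 should show no trend, and restricting all runs to their overlapping range should leave a unchanged. If exponents differ between groups, ΔD at a common |Δf| will become the outcome.

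**Interpretation.** Because a is an empirical index that also increases with size, we will confirm matching radii before attributing any difference to softness.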